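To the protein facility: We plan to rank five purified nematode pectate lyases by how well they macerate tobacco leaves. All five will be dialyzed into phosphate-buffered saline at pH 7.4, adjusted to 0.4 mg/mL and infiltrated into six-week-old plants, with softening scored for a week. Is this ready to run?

Not quite. Unequal dosing is the usual worry, but you have matched the concentrations. My concern is that different candidates will all work under one borrowed condition, which handicaps whichever is least suited to it. In cell fusion assays, a shortened receptor helped by a peptide looks feeble on the intact receptor's schedule, probably because it needs longer to engage.

Your borrowed condition is pH 7.4. An enzyme that prefers acid or stronger alkali will be underrated, and you could discard your best one.

Buffer pH can decide whether a pectate lyase macerates a leaf at all, so please profile each enzyme before we dialyze it. Cover pH 3.8 to 10 with overlapping 50 mM buffers containing 0.2% polygalacturonate and 0.1 mM calcium chloride, following absorbance at 235 nm. We will then dialyze each into buffer at its optimum, avoiding phosphate, which precipitates calcium. Keep your 0.4 mg/mL, equalize calcium, and infiltrate each enzyme beside its own final dialysate, because the buffer alone may injure the leaf.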